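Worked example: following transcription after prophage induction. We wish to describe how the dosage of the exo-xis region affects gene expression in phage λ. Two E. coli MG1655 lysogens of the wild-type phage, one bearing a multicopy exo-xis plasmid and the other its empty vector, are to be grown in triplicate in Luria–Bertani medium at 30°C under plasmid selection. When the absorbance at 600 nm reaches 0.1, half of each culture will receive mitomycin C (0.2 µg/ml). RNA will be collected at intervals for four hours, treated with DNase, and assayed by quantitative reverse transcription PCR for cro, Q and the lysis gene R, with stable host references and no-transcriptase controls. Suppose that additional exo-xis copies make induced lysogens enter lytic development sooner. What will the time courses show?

The obvious expectation is that the induced curves will shift earlier in the strain carrying extra exo-xis copies. Mitomycin C damages DNA, activated RecA promotes self-cleavage of the CI repressor, and lytic transcription begins. In both strains, cro should rise first, followed by Q and then R, although closely spaced steps may fall within one sampling interval. Untreated halves should stay comparatively low.

Could growth at 30°C, below the usual 37°C, erase or reverse the difference? Cooler cells grow and support phage development more slowly, by very roughly one and a half to two times. However, both strains share that slowing, which stretches their schedules without changing which leads. Undoing the result would require the exo-xis effect itself to be sharply temperature dependent, and nothing here suggests that. The prophage has a wild-type repressor, the SOS response and lytic growth both work at 30°C, and the cultures undergo no temperature shift. Four hours leaves room to reach late transcription.

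The expectation therefore holds. After normalisation to the host references, cro, Q and R will each rise sooner with the exo-xis plasmid than with the empty vector, giving higher levels at matched times during the rise. The curves may later converge or cross as the leading culture begins to lyse, and their peaks need not be taller. The signature of earlier lytic development is the earlier onset of all three transcripts.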